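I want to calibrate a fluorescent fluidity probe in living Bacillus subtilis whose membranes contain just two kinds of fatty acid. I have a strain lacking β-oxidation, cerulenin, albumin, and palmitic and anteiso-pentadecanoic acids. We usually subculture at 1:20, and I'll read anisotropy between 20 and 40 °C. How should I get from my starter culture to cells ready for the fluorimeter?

You need a stopping rule for removing something that cells normally synthesize. Counting dilutions is tempting, but will stop you early if any synthesis survives. Here it suggests that two passages leave 0.25% native chains, and any unnoticed surplus would tie your calibration to the wrong composition.

Budget for five to eight passages. Clearance and adaptation can take that long in heavy-water medium, though surviving synthesis is an unproven explanation and your timing may differ.

Find a cerulenin dose, starting near 50 µg/mL, that prevents growth unless fatty acids are supplied. Feed each acid at 8 mg/L with 10 g/L fatty-acid-free albumin. At every passage, confirm that an unfed culture with cerulenin doesn't grow, and profile the fed cells' methyl esters by GC/MS. Begin calibrating when the chains you didn't supply have disappeared.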